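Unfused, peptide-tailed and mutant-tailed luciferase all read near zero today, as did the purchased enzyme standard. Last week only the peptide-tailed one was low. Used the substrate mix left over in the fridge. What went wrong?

The leftover substrate mix has most likely gone off. The purchased standard failed too, which points to something shared by every well, and luciferin, ATP and DTT all deteriorate in a stored mix. Coelenterazine, if that is your substrate, oxidizes even faster.

Work through these in order, using just the standard to spare your samples:

1. Make fresh mix from powder or frozen stocks and compare it with the old mix in well separated wells. For firefly luciferase, include fresh ATP and magnesium. If only the fresh mix glows, you have your answer.
2. If both are dark, check the reader. Confirm luminescence mode, no emission filter, the correct wells, last week's gain and about one second of integration. Prime any injector or add substrate by hand, and read promptly in a white plate.
3. If it is still dark, try an unopened commercial reagent with a new aliquot of standard in fresh dilution buffer, ideally on another reader.

Once the standard is back, rerun all three constructs at matched concentrations. Today's plate says nothing about the peptide, so last week's result, which fits sequence-specific inhibition, still stands pending that repeat.

For future runs, freeze firefly mix in single-use aliquots at −80 °C, protected from light, and bring it to room temperature before use. Dilute coelenterazine fresh each day.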